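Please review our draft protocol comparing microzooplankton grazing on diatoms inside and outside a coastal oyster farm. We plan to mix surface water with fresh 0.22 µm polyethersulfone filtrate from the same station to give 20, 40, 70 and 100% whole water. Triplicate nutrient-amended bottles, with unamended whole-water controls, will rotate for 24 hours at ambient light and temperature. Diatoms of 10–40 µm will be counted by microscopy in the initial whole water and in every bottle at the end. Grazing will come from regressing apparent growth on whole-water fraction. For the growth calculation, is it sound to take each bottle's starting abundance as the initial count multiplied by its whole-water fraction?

We are assuming that all the diatoms in a bottle arrive with the whole water, so let's start with the filtrate. An intact 0.22 µm membrane will not pass cells of 10–40 µm, or any stage of them that could grow into that range in a day. Some small bacteria and viruses get through, but we aren't counting those. The filtrate therefore adds volume and no diatoms.

Next we pour the whole water. Diatoms sink and chains can break, so a carboy left standing could deliver different concentrations to successive bottles. The usual gentle mixing during filling and sampling deals with that, and counting cells makes chain breakage immaterial. Once the bottles are sealed, rotation keeps cells suspended, and 24 hours leaves little time for wall growth.

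Could filtration change the water itself? Cells ruptured on the membrane can release nutrients or inhibitory compounds, and the most dilute bottles receive the most. Nutrient amendment evens out the former. Any inhibition would act on subsequent growth, so it would not make our starting numbers wrong, and counting each bottle at the start would not correct it.

Then we reach the arithmetic. Apparent growth per day is the natural log of the final count divided by the product of the initial count and the fraction. If the initial count is 10% too high, every rate at that station falls by about 0.1 per day. That moves the intercept, but leaves the slope, our grazing estimate, untouched. Separate initial counts would instead add independent noise to each point, worst in the 20% bottles, where cells are scarcest. Errors in the fractions could tilt the line, but measuring these volumes to a percent or two is easy, and that is smaller than ordinary counting error.

We can take starting abundance as the initial count multiplied by the whole-water fraction with little risk of biasing the grazing comparison, and run the protocol as drafted.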